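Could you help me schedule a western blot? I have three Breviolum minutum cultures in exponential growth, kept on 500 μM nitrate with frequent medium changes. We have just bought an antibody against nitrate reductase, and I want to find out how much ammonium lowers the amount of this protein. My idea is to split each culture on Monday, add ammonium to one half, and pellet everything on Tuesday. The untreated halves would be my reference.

Allow four more days, because your reference may be blank. Breviolum growing steadily on nitrate often shows little or no nitrate reductase (NR) despite assimilating nitrate, leaving no band for ammonium to reduce. The protein accumulates when starved cells meet nitrate again.

1. Save replete pellets, then move all three cultures into nitrogen-free medium for four days.
2. Sample this baseline. Split each culture among 500 μM nitrate, 500 μM ammonium, nitrogen-free medium and your chosen mixtures. Keep the nitrate reference free of ammonium.
3. Provide about 150 μmol photons per square metre per second, since darkness weakens induction.
4. Harvest at three and six hours. Process promptly, because the band disappears within hours without nitrate.
5. Divide the background-corrected NR signal near 110 kDa by cytochrome f near 32 kDa. Include purified plant NR to check detection, and confirm identity by peptide competition.

These timings rest on few strains, so pilot them, seeking a low baseline and a repeatable rise. Any claim that ammonium slows assimilation will also need activity or isotope measurements.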